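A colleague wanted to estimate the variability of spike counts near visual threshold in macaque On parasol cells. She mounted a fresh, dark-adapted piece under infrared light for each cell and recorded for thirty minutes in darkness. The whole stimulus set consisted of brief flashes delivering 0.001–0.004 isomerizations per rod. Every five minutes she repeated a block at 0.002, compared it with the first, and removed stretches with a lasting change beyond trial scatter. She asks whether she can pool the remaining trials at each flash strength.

Yes, her stability check suits this experiment. Repeated dark blocks become misleading when steady backgrounds come between them. Such exposure appears to weaken the circuit's suppression of small responses, even with negligible bleaching, so later dark gain may rise and disguise a failing cell. Those experiments call for taking dark data first and following drift on a background near 0.05 isomerizations per rod per second.

Here, each piece was fresh and received only flashes near threshold. No background intervened, so early and late blocks sample the same adaptation state. She also compared responses at one flash strength, which keeps the nonlinearity of dark responses from confusing the comparison. A lasting change can reasonably be read as drift. Adding a reference background would only disturb the state she wants to study.

She should go ahead and pool the retained trials within each cell and flash strength, count spikes in a fixed window, and calculate the mean and variance. Her report should give the flash strengths, counting window and exclusion rule.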